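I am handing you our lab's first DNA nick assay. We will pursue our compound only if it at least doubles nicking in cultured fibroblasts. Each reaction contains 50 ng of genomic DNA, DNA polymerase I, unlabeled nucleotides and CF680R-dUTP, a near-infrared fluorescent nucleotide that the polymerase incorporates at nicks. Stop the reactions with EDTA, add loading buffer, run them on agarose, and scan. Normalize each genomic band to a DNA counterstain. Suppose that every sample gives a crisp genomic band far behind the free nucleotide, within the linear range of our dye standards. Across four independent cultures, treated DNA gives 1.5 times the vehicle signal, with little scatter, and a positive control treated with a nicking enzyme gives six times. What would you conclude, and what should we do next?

The figure of 1.5 is a ratio of near-infrared fluorescence per unit of DNA in the genomic band. For it to equal the ratio of cellular nicks, the dye must be there because polymerase incorporated it, each nick must yield similar labeling, and the nicks must have formed in the cells.

Detector saturation would compress the ratio, but the bands are in the linear range. Exhausted reagents are also unlikely, since the positive control reaches six times vehicle. The counterstain handles loading, and four consistent cultures make chance a poor explanation. Extraction nicks could raise both baselines and remain possible, although that concern presupposes that the baseline is incorporated label at all.

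Nothing yet establishes this. The whole reaction goes onto the gel, so the DNA enters alongside a large excess of fluorescent nucleotide. EDTA stops synthesis but removes no dye. The distant free nucleotide band excludes simple overlap, yet a tiny fraction clinging noncovalently to DNA would travel with it. That signal would be crisp, linear and reproducible, and it would survive normalization because it scales with DNA mass. Whether this dye sticks under these conditions is unknown, and the positive control would look convincing either way.

The amount needed to change the decision is modest. If half the vehicle signal is background, subtracting 0.5 from readings of 1.0 and 1.5 leaves 0.5 and 1.0, exactly a doubling. That background would be only a twelfth of the positive control.

The next run should therefore use the existing vehicle, treated and positive control DNA, each with and without polymerase, keeping the fluorescent nucleotide and all handling identical. If the bands without polymerase are appreciable, repeat with unincorporated nucleotide removed before loading, and calculate the ratio after subtracting any remaining blank. If they are dark, 1.5 stands for the extracted DNA and the compound misses the threshold in this assay.

The compound probably increases nicking, but these data do not show that it falls short of doubling. It should not be dropped before the comparison without polymerase is done.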